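Wide-angle X-ray scattering is used to tell whether peptides have assembled into β-sheets, normally from a reflection at 4.8 Å. Some true β-sheet fibrils give no such reflection, possibly owing to oblique packing, and so risk being classified as sheet-free.

Antibody blots are used to measure how much of the enzyme PTEN is oxidised. One oxidised form largely escapes a common antibody, probably through masking of its binding site, and the estimate comes out low. The shared weakness is reliance on a signature that only some forms display.

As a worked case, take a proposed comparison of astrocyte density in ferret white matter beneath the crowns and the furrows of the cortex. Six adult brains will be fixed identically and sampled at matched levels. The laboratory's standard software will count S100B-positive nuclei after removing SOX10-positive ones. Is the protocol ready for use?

The design presumes that one signature is equally common in two populations. When it is not, variation in kind gets recorded as variation in amount. Here S100B is the signature, and any astrocytes without it are the silent fibrils. The region holding more of them would be undercounted more severely, suggesting a false link between folding and cell density.

For ferrets this is only a suspicion, but the mouse gives it weight. S100B labels almost all GFAP-positive cells at the demyelinating callosal midline, yet can miss over a third in the lateral part of that same tract, with or without demyelination.

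The protocol therefore needs a coverage test before ease of segmentation is considered. Add GFAP to spare sections from both locations, and determine what proportion of SOX10-negative, marker-positive cells each stain detects. Retain S100B only if its proportion is high and alike in both. Otherwise, assess GFAP or ALDH1L1 by the same standard.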